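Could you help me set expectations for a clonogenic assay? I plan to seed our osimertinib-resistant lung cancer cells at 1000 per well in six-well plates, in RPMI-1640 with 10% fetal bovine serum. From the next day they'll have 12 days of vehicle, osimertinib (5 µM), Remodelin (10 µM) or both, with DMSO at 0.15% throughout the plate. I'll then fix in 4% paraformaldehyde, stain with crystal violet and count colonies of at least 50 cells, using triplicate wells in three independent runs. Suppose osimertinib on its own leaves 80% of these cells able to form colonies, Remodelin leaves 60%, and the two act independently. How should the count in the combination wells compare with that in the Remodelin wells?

I'll follow the 1000 cells through to the count. Some never attach or never divide, but the drugs arrive a day after seeding, so that initial loss is shared by all wells. Of the cells that would have formed colonies, Remodelin leaves 0.6, and independence means osimertinib spares 0.8 of those, leaving 0.48. Cells that survive but fall short of 50 descendants go uncounted, though that is already included in the fractions supposed.

Could the DMSO remove some along the way? It can slow growth, but 0.15% is well tolerated by most cancer lines, and every well receives the same amount. Even a 10% loss of colonies would cancel from the comparison. It would have to change sensitivity to osimertinib specifically, which I think unlikely at this concentration.

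Next, colonies have to become countable spots. Fixation and staining should retain adherent colonies similarly across wells, but neighbours can merge, and fuller wells lose proportionally more that way. With an illustrative plating efficiency of 30%, I'd have 180 colonies with Remodelin and 144 with both drugs. At roughly 1 mm across, they would cover about 15% and 12% of a 9.6 cm² well. Even scoring every touching cluster as one colony would only move the ratio from 0.80 to roughly 0.84, and most touching pairs can be told apart. It would take much larger or more numerous colonies to hide the difference.

So I'd expect the combination wells to hold about 80% as many colonies as the Remodelin wells, or 20% fewer, which is 48% of the vehicle count. If vehicle gives 300 colonies, that means about 240 with osimertinib, 180 with Remodelin and 144 with both. That drop is what independent action predicts, and evidence of synergy would require a ratio reliably below 0.8.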